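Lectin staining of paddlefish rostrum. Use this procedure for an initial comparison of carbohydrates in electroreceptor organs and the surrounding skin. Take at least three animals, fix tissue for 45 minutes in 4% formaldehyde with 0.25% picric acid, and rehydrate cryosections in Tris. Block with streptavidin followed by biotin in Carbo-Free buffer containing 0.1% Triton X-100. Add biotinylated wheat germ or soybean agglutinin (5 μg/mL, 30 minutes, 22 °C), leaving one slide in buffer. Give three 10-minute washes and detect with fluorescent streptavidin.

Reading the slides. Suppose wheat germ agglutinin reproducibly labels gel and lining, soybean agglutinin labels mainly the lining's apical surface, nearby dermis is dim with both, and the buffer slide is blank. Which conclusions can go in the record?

Your two lectins differ in size, so it is worth asking whether soybean agglutinin simply fails to enter the gel. It is about 120 kDa against 36 kDa for wheat germ agglutinin, giving roughly 40 and 140 nM at your dose. However, sectioning exposes the gel directly. Even with diffusion slowed to roughly 1 µm² per second, crossing a 10 to 20 µm section takes a few minutes against the 30 allowed. Abundant binding sites could slow penetration, but would leave a bright cut face. Poor access is therefore an unlikely explanation for dim gel.

Leftover blocking biotin could compete for fluorescent streptavidin, but it diffuses out in seconds, against 30 minutes of washing, and your positive staining shows that detection works. The blank buffer slide also excludes appreciable endogenous biotin signal, autofluorescence and direct streptavidin binding.

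The remaining limit is chemical identity. Wheat germ agglutinin binds both N-acetylglucosamine and sialic acid, and charge may contribute in an acidic gel. Soybean agglutinin prefers terminal N-acetylgalactosamine and also binds galactose. This limits which molecules you can name, but leaves your initial comparison intact.

You can record that the electroreceptor organs bind both lectins more strongly than nearby dermis, with wheat germ sites in gel and lining and soybean sites mainly at the apical surface. This supports regional differences in accessible carbohydrates, consistent with those sugar preferences. It does not identify a polymer such as chitin or show that dermis lacks carbohydrate. Firmer assignments would need competing sugars or enzyme digestion.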